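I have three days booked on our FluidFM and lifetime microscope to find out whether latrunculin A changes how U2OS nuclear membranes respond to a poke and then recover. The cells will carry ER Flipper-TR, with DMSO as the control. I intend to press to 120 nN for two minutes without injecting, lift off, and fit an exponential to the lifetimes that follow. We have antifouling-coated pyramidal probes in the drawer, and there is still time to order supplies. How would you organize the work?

Order sharpened cylinders with a 1 µm aperture and a 50° bevel, and use them for both treatments. This choice matters more than anything in the analysis.

With your pyramids, expect envelope, ER and contact-site lifetimes to go up on pressing and up again on lifting off, despite the coating. Withdrawal probably stresses the cell anew, so your exponential would be fitted across a second stimulus. Cylinders give a flat or slightly falling signal at that point. They also focus the load near the tip, and can uncover a higher envelope lifetime after actin disruption where pyramids show no difference.

Spend the first day on a pilot, since this behavior is known only from limited work on a single line and instrument. Include a pyramid of comparable stiffness, and look beyond the envelope during the hold, where both shapes read alike. Approach at 1 µm/s over a series of forces. Puncture should come near 10–50 nN with cylinders, sometimes with a dip in envelope lifetime, and near 50–100 nN with pyramids, possibly without one. Your 120 nN will probably penetrate, and you should assume 150 nN does.

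On the remaining days, keep the two-minute hold and a single retraction speed. Take 18–40 second frames before touching, all through the hold, immediately on release and roughly five minutes afterward. Add untouched cells to measure drift, and cells left indented for the whole period to measure creep.

Analyze the three regions separately by two-exponential reconvolution. Fix the short component within each image and use the long lifetime to calculate, cell by cell:

Loading response = indented − baseline.

Withdrawal response = first after retraction − last in contact.

Compare both between latrunculin and DMSO. Trust a positive withdrawal response only when it exceeds drift and creep, and keep it out of passive relaxation fits. Word any mechanical conclusion cautiously, because Flipper responds to lipid packing.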